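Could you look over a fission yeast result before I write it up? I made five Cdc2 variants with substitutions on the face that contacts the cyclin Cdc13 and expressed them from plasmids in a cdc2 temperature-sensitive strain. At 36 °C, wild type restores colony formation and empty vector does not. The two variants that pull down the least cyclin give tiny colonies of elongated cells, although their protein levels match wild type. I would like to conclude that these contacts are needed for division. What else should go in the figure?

Growth in a temperature-sensitive host reflects both the protein you added and whatever remains of the host's own. Heat-inactivated Cdc2 may persist and hold on to cyclin. Plasmid-borne wild type competes well against it, but a weak binder loses, even if it could drive division alone. Equal expression and empty vector cannot exclude this, so you cannot yet claim an intrinsic defect, even at 36 °C.

Your figure chiefly needs the same test without resident Cdc2.

1. Put chromosomal cdc2 under a tightly repressible promoter, or use a deletion strain from which a covering plasmid can be counterselected. Confirm loss of the resident protein on a blot that distinguishes it from your variants.
2. Introduce the identical constructs, including both controls. If available, add a partly defective variant with normal cyclin binding, which should score alike in the two hosts.
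3. Grow the new host at 36 °C as well as 25 °C, so that heat sensitivity of a variant is not mistaken for competition.
4. Measure cell length, and kinase activity if you report it, in this host too. Readouts from the original strain share any bias in its growth.
5. Compare hosts at 36 °C. Recovery confined to weak binders points to competition, which you can test by re-expressing the temperature-sensitive protein. A defect that remains belongs to the variant.

Take all five variants through. Where a protein assembles with copies of itself, the resident version can also conceal defects, so successful rescue is not always safe either.

Evidence for these effects is limited and differs between labs, and your host comparison will show whether they apply to Cdc2. For now, write that the two variants complement poorly in the temperature-sensitive background, possibly because of competition for cyclin.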